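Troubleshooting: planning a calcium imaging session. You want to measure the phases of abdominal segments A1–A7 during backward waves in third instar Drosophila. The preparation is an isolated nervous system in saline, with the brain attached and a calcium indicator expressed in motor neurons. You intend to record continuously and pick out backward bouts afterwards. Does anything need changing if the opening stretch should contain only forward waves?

**Assessment.** No change is needed. Waiting is a poor strategy when filming intact third instars, which spend less than 1% of their time in reverse and seldom link more than two backward waves. For those animals, a filament of dental floss tied around the thorax induces usable runs. Your preparation, however, is an isolated nervous system that retains its brain, and this often generates backward bouts unprompted. An early stretch of forward activity is no reason to intervene.

**Procedure.**

1. Secure the preparation in saline with A1–A7 in focus, leaving the brain attached. Drift would move the segments out of their measurement regions.
2. Record continuously, using the lowest illumination that gives a clear signal. Backward cycles last around 6 s, with neighbouring segments about 0.6 s apart, so choose a frame rate that places several frames within that delay.
3. Draw a region of interest over each segment. Extract its fluorescence and express the change relative to baseline.
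4. Sort the waves by direction. Backward waves travel from A1 towards A7, and forward waves travel the opposite way.
5. Select stretches of consecutive backward waves. Keep forward waves out of these windows, because mixing directions corrupts the phase estimate.
6. Compute the multitaper coherence between each segment and A7, and take the phase at the dominant frequency. Expect a step of roughly one tenth of a cycle per segment.
7. Multiply each cycle fraction by the measured period if you want time delays. Retain the fractions for any later comparison with crawling larvae, whose induced backward cycles take only about 2 s.

**Action.** Keep the session as planned, let the recording run, and analyse the backward bouts that arise spontaneously.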